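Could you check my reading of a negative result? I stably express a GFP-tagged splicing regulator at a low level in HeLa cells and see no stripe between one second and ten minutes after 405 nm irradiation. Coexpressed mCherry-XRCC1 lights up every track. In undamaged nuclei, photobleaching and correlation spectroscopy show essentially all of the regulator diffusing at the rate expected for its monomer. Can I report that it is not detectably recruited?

Yes, you can. A flat trace can mislead when most of a factor is tied up in splicing, leaving little to reach the track. Your mobility measurements show that this protein is already free, so there is no need to release it with inhibitors or supply more.

Subtract background, divide the track's fold change by the whole nucleus's fold change, and confirm that the ratio stays within the scatter of undamaged regions. Show XRCC1 as evidence of damage, and report no detectable recruitment of the fusion under these conditions.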